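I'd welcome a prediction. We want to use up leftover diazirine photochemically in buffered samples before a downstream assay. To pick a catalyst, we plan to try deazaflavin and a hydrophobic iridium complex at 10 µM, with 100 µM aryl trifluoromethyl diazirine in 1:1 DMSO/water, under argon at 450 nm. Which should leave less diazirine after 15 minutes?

You would be selecting under one condition and working under another. Since candidates respond unequally to such changes, a lead in the test can vanish in service. Maize that resists fungal contamination at the customary screening temperature, for instance, can do no better than susceptible maize when hot, probably because its defences falter.

Your screening solvent flatters iridium much as that temperature flatters the maize. Expect iridium to finish and deazaflavin to leave some diazirine, suggesting, misleadingly, that it cannot clear your samples.

The reason is that deazaflavin, once illuminated, converts DMSO to dimethyl sulfone and falls apart faster in consequence. In PBS it can finish in roughly five minutes, though that timing rests on limited evidence. Test it in 980 µL PBS at pH 7.4 with 10 µL of 10 mM diazirine and 10 µL of 1 mM catalyst, allowing only the 2% DMSO that those stocks bring. Sparge for 10 minutes, irradiate for 1, 2, 5 and 15 minutes, and use that curve to decide whether deazaflavin does your job.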